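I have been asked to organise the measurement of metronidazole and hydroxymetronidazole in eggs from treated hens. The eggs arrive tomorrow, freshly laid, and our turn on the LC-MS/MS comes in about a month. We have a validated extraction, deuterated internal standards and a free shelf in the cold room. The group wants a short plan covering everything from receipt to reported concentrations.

The decision that matters most falls tomorrow. On that shelf at 4 °C, I should expect a month to take more than half the metronidazole and about three quarters of the metabolite. Internal standards added at extraction cannot account for anything already gone. At −20 °C, both compounds should last the month.

So I will homogenise the eggs on arrival and freeze single-use aliquots straight away. I will also borrow enough instrument time to assay a portion that day. Replicate aliquots checked against fresh standards before the main run will give me the retained fraction, which is the stored result divided by the initial one.

If I cannot get freezer space, I will multiply the starting metronidazole by 0.40 and the metabolite by 0.25, then choose a preparation that quantifies comfortably below both estimates. Matrix-matched standards must bracket those estimates and the starting levels, within the validated range. The factors rest on limited evidence, so they are for planning only. I will report measured concentrations with their storage time and temperature.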